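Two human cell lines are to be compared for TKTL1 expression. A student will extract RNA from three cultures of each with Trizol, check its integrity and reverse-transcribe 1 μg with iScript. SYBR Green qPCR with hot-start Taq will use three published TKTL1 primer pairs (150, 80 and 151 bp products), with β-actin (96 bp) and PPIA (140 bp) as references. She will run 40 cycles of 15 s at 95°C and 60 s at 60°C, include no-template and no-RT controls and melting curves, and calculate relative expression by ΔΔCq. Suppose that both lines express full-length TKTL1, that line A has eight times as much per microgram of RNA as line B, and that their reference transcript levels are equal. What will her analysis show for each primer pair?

Let's put the templates on the board first. Both lines make full-length TKTL1, so each primer pair has its target in both, and with equal RNA going into reverse transcription we expect eight times as much of each target from line A. At one doubling per cycle, A crosses the threshold three cycles earlier. The references cross at the same cycle in both lines.

Now, what if TKTL1 and the references amplify with different efficiencies? That sounds as though it could compound over 40 cycles, but we are comparing each amplicon with itself across the two lines. The reference difference is zero whatever its efficiency, and for TKTL1 only the extra cycles that B needs to catch up matter. At 95% efficiency, an eightfold difference takes about 3.1 cycles, which we would report as 8.7-fold. At 90%, it takes about 3.24 cycles, giving 9.4-fold. We would need efficiency below about 70% to double the estimate, which is unlikely for working primers with products of 80 to 151 bp.

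We should also ask whether primer dimers or genomic DNA could add SYBR signal in the lower-expressing line and shrink the ratio. Background equal to B's true signal would bring eightfold down to 4.5-fold, but that much should be evident in her melting curves, no-template wells or no-RT wells, and nothing given suggests it.

So we expect all three primer pairs to show about eightfold higher TKTL1 in line A. With B as the calibrator, ΔΔCq will be about −3, whether she uses β-actin, PPIA or both. The raw Cq values may differ between primer pairs because of product length, efficiency and position along the transcript, but their fold changes should agree closely.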